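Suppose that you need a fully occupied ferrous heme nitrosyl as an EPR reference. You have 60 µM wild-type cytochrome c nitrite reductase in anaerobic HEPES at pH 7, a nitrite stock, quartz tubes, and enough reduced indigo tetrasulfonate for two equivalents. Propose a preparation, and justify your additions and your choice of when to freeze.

Model answer: A bound state must be built from a small, exhaustible supply. That causes trouble when the state keeps decaying, because rebuilding it uses the supply up. Active-site variants that leak NO suffer in this way, and need excess NO donor after reduction to reverse the loss, sometimes with over an hour's incubation.

The drain takes time, however, and this enzyme is the wild type, which forms its nitrosyl within seconds, far faster than it releases NO. The sites fill before turnover can spend much dye, so no donor is called for if you freeze promptly. Mix the enzyme with 2 mM nitrite and 120 µM reduced dye, transfer it to a tube, and freeze it anaerobically.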